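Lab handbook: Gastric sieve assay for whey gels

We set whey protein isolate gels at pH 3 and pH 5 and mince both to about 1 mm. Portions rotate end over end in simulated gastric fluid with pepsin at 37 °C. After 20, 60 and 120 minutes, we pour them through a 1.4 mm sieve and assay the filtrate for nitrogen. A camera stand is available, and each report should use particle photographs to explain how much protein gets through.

1. Prepare separate imaging and sieving tubes for every time point, because handling changes the sample.
2. Photograph the digest undisturbed first. Pour it gently into a wide dish without diluting, staining, rinsing or brushing. Sticky pH 3 mince can form clumps that survive rotation and stay on the mesh, while equally fine pH 5 mince passes. Pictures of dispersed or undigested particles miss this and overpredict passage.
3. Tilt the dish. Pieces that travel together count as one object, so turn watershed splitting off.
4. Calculate d = 2√(area/π), and report the share of total area in objects above 1.4 mm, since these are likely to be held back.
5. Dilute, disperse and photograph again. An intact-to-dispersed ratio of area-weighted median diameters above one, beyond replicate scatter, suggests clumping. A nonsticky gel shows how much is chance overlap.
6. Sieve the companion tube and photograph the residue before a minimal, fixed rinse, because washing may separate clumps. Passage (%) is 100 × blank-corrected filtrate nitrogen / initial gel nitrogen.

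This paired imaging is unvalidated, so pilot it against measured passage.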